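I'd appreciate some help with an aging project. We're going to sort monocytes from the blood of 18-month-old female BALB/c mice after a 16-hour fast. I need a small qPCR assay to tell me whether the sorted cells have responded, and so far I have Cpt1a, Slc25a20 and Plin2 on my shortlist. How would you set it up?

Add Srebf1, Insig1 and Scd1, and look for a decrease. They fall in bulk PBMCs from young C57BL/6 males fasted for 24 hours, where your shortlisted human markers can wrongly signal failure: Plin2 declines and the other two don't clearly rise. Labs disagree on that pattern, and your cells, mice and schedule differ, so treat it as a risk to check.

Pilot both panels on fed and fasted monocytes from the same females, collected at matching times. Confirm weight loss, increased ketones and unchanged reference genes. Then use your shortlist if it rises across the group, and the added genes if they fall.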